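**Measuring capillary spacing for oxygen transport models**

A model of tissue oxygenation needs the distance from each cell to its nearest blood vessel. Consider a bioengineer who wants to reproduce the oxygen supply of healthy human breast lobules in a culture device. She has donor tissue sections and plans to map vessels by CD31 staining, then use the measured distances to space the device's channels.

Missed vessels make these distances too long. Although CD31 marks breast carcinoma vessels well, most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor. Stain CD36 and CD31 together, exclude adipocytes by shape, and merge pericytes with their vessels. Map each vessel bearing either marker once, and measure distances to that combined map. The pattern has not appeared consistently across laboratories, so first confirm that your CD36-only structures are capillaries by looking for single-file red cells, laminin sheaths, and connections to CD31-positive vessels.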